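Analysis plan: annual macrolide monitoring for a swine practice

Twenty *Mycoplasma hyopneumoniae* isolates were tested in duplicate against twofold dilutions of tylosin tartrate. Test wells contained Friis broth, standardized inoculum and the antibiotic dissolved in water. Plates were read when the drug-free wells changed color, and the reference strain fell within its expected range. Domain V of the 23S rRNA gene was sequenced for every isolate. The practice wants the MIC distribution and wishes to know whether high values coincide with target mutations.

Tylosin is the only test compound in these wells, so the ordinary drug-free well is the right growth control. Color endpoints in this species can mislead when reserpine is added to probe efflux, because the customary 20 µg/mL slows growth and can depress the apparent MIC. Such work should start at 5 µg/mL with a tolerance check. These plates contain no efflux inhibitor, and we will take their readings at face value.

1. We will record the MIC as the lowest tylosin concentration with no color change at the time the control turned.
2. We will repeat any isolate whose duplicates differ by more than one dilution, and otherwise use the higher value.
3. We will report the full distribution, its range and the concentrations inhibiting 50% and 90% of isolates. Off-scale values will be shown as inequalities.
4. We will list MICs by genotype, noting changes at positions 2058 and 2059 in *E. coli* numbering.

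A high MIC without a mutation will be reported as unexplained by the sequenced region, with no mechanism assigned.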